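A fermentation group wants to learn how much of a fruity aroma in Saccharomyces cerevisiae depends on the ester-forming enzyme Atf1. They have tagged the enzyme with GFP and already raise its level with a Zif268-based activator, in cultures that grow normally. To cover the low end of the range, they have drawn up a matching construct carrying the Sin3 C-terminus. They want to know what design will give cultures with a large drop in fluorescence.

Build the repressor on TetR, preferably with the stronger Tup1, and put four tet operators in the target promoter. Fluorescence measurements require growing cells, and those cells experience repression wherever the fusion binds. A site of length L arises about 2G/4^L times in G bases. With twelve million bases, Zif268's nine give roughly 90 matches, whereas TetR's 19 give essentially none. Stray activation may be tolerated, but silencing one essential gene stops growth. This probably explains why Zif268–Sin3 can prevent pickable colonies even at moderate expression, while TetR fusions grow normally.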